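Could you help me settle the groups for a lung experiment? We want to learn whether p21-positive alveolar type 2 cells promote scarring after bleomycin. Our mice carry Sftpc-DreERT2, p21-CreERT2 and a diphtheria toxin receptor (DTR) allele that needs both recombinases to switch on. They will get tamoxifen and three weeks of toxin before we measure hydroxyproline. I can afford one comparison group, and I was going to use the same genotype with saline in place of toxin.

Spend that group on Sftpc-DreERT2 DTR littermates lacking p21-CreERT2, with the same tamoxifen, toxin and bleomycin. Your Sftpc driver leaves type 2 cells at large behind a single stop. Any leak could let repeated toxin injure them, adding collagen that masks a benefit. Saline controls would never show this.

The concern rests on sparse liver evidence, so first run these littermates through the schedule without bleomycin, with and without toxin, and examine cell death and collagen. When you publish, mention that the p21 driver's own effects were unmatched.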